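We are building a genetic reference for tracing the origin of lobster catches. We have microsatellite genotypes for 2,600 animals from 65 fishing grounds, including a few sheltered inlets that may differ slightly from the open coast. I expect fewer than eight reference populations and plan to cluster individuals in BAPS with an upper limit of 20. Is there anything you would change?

Yes, try limits in the hundreds. The limit also determines how finely the search starts, so at 20 every replicate could overlook small inlet populations. First cluster whole fishing grounds and save the best log marginal likelihood. With identical animals, loci and model, the best individual partition must score at least that high. Then repeat individual clustering at, say, 100, 300, 500 and 800, until the score equals or passes that benchmark and stops climbing. If possible, also start from the fishing-ground partition. Consistent runs below the benchmark have missed the optimum.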